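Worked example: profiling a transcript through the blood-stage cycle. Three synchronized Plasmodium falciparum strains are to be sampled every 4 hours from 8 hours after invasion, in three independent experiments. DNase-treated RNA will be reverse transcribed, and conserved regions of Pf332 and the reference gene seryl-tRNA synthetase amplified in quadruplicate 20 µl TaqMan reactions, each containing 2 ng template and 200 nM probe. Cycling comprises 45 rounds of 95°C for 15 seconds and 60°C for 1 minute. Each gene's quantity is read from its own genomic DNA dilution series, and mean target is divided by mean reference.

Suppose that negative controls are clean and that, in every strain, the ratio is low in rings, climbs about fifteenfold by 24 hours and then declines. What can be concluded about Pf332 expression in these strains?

In a TaqMan assay, the cycle at which fluorescence crosses the threshold depends on both the starting copy number and the amplification efficiency. Unequal efficiencies could distort a direct comparison of cycle numbers between two genes. Here, however, each gene is read from its own dilution series, whose slope already incorporates its efficiency, so that difference is corrected before the ratio is taken. Genomic DNA also supplies these two single-copy genes in equal numbers, putting them on a common scale. Dividing by seryl-tRNA synthetase, a standard reference across the blood stages, then adjusts for cDNA input.

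The conclusion is that Pf332 is transcribed in a stage-dependent manner in all three strains. Relative to the reference, its transcript is scarce in rings, rises about fifteenfold to a peak in trophozoites at around 24 hours, and falls as the parasites mature towards schizonts. The clean controls and agreement between strains support a shared developmental pattern, with the peak located to within the 4-hour sampling interval.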